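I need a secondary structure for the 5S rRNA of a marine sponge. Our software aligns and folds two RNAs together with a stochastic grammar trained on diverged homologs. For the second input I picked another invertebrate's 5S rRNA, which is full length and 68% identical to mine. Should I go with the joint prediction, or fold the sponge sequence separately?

Go with the joint prediction. Folding separately would be preferable if your two inputs were identical, since a grammar trained on diverged homologs can apparently mistake their unchanged loops for evidence of pairing and add false pairs. Your partner is 68% identical, comfortably within the useful range of about 55–80%, so the model has real patterns of conservation and covariation to work with. Run the two sequences together as planned and read off the sponge structure. If a reference becomes available, report sensitivity and positive predictive value in the usual way.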